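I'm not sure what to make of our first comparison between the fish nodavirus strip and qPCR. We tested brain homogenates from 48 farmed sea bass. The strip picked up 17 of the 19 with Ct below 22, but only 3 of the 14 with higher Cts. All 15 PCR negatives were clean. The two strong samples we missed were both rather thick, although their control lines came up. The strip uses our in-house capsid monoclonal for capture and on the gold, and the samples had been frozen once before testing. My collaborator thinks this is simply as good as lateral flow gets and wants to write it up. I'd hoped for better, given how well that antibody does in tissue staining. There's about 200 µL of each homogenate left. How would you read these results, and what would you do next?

You have a promising test for heavily infected fish, but I wouldn't call this its limit yet. Missing high Cts is normal for lateral flow, whereas the two strong misses look fixable. Good staining doesn't guarantee fast capture on a strip. Using one monoclonal on both sides is reasonable for a repeating capsid, but excess conjugate may mask the epitopes needed for capture, especially in weak samples.

I'd use the leftovers in this order, keeping aliquots to avoid repeated thawing:

- Spin the two misses at about 5,000 g for five minutes, then run them neat, 1:5 and 1:25 alongside a detected positive and a negative. Thick brain can trap virus despite a good control line, so recovery after spinning points to matrix.
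- If only dilution helps, suspect soluble interference or a hook effect from excess antigen. Spike a detected positive into equally thick negative homogenate: suppression there favours interference.
- If neither helps, try extraction with 0.1 to 0.5% Triton X-100. If they stay negative, repeat the qPCR and genotype them, since your clone could miss a variant.

For more sensitivity, cross antibody loading (0.5 to 2 times the salt-stable minimum) with conjugate OD (0.5 to 8, fixed volume), using a positive diluted in negative homogenate, plus blanks. Results vary between labs, and some strips prefer more conjugate, so check both directions. Then retest the weaker positives and negatives with the best preparation and conjugate. After that, try a slower membrane, then a second antibody.

If nothing improves, write it up as a rapid test for high viral loads, reporting 61% sensitivity overall and 89% below Ct 22, with confidence intervals. Fifteen negatives give only a preliminary specificity estimate.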